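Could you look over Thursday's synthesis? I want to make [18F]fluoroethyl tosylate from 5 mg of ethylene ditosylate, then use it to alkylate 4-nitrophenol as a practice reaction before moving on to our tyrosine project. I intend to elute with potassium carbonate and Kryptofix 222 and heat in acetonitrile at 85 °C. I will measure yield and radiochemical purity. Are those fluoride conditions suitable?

Yes, they are. Heated labeling threatens enantiomeric purity in precursors with an enolizable stereocenter, such as N-Boc tyrosine esters. Ethylene ditosylate is achiral, as are your phenol and both products, so nothing in Thursday's work can racemize.

Elute with carbonate and Kryptofix, dry azeotropically with acetonitrile, add the ditosylate, and heat as planned. Separate the fluoroethyl tosylate from leftover precursor before the alkylation, confirm identity against a nonradioactive reference, and report decay-corrected yield and purity by ordinary radio-HPLC. Go ahead with your basic elution.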